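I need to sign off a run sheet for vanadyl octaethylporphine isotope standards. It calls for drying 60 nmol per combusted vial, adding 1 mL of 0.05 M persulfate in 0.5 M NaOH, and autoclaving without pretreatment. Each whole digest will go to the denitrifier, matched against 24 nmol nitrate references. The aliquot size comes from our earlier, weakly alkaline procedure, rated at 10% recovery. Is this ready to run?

The sums are consistent, but the amount of sample belongs to one version of the method and the reagent to another. Allowances for loss often outlive a revision, because everyone assumes the loss is inherent in the material. If the revision removes the loss, the allowance becomes an overdose.

These vials would each contain 240 nmol N. I could be sending up to ten times the intended nitrate for analysis, spoiling the size match with the references and wasting the run.

That is a real prospect, because at tens of nanomoles of nitrogen, persulfate in 0.5 M NaOH converts this dried porphyrin nearly completely, with no UV needed. Our earlier procedure was probably limited by its supply of hydroxide rather than by the pigment's reluctance to dissolve.

I won't sign yet. The aliquot should be the target divided by four nitrogens, so I am changing 60 nmol to 6 nmol. I will also add a chemiluminescence measurement on spare digests and blanks, looking for about 24 nmol net before anything goes to the denitrifier. The sheet will say that a low result calls first for a check of the reagent's base concentration.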